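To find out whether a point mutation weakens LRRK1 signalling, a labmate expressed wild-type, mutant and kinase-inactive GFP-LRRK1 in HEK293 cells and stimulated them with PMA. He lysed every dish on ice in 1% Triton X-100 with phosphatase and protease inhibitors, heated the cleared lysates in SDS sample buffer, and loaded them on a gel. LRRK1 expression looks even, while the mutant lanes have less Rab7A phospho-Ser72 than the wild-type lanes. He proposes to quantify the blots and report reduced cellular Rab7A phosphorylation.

Triton causes trouble when LRRK1 has to work after extraction. Kinase immunoprecipitated from 1% Triton is recovered normally but performs poorly in a subsequent reaction, which is why such assays call for 0.3% CHAPS or 1% digitonin to keep activity closer to that of recombinant protein.

Here the lysates went straight onto the gel. The phosphate he detects was attached to Rab7A inside living cells, before any detergent was present, and his inhibitors protected it during lysis. His buffer is therefore appropriate. Moving to a milder detergent would merely leave him with about half as much total and phosphorylated Rab7A to detect.

He should go ahead as proposed. For each lane, he should divide phospho-Ser72 by total Rab7A, using exposures in the linear range, and confirm comparable LRRK1 expression against a loading control. The kinase-inactive lanes show the background against which to judge the other two constructs. If the difference holds across independent cultures, he can report that the mutant supports less Rab7A phosphorylation in stimulated cells.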